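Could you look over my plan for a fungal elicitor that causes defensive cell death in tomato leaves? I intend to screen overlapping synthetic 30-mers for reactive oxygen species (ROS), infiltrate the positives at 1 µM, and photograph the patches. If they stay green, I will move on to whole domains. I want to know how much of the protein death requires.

Hold off on domains. In *Nicotiana benthamiana*, some SGP1 elicitor segments kill visibly only on a carrier, although nobody can promise that tomato behaves likewise.

First infiltrate your ROS-positive peptide at 1, 10 and 50 µM alongside full-length protein and a solvent-matched inactive peptide. If it never kills, fuse those exact residues to His-tagged maltose-binding protein and infiltrate at 1 µM beside identically purified carrier. Should the fusion alone kill, map death with fusions and ROS with peptides. Should both formats fail, verify the insert, then go longer.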